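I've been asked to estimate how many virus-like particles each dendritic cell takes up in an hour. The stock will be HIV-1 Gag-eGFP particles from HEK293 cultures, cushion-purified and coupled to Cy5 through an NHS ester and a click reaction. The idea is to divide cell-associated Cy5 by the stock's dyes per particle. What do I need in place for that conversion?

First I must find out which particles carry the Cy5, by imaging it with GFP at super-resolution and labelling mock-transfection vesicles matched to the stock's vesicle concentration (total minus GFP-positive particles). In these preparations, the co-purified vesicle minority takes most of the dye and few VLPs are detectably labelled. My conversion would therefore credit vesicle uptake to VLPs. I expect the mock to account for the bulk signal and the images to show mostly unlabelled VLPs. On that result, I'll report Cy5 as labelled-particle uptake and follow the VLPs by their GFP.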